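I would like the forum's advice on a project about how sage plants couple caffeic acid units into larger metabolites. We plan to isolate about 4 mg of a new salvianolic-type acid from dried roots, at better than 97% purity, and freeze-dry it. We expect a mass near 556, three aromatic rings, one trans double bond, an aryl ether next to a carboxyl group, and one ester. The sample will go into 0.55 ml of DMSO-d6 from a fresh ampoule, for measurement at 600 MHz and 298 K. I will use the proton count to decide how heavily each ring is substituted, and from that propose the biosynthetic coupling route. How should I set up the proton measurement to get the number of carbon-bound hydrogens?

What could make an integral misreport the number of hydrogens? Sensitivity should not, since 4 mg divided by 556 g/mol is 7.2 µmol, which in 0.55 ml gives 13 mM. Impurities below 3% are unlikely to mimic a whole proton. Rapid pulsing would undercount slowly relaxing aromatic hydrogens, but a long delay removes that problem.

Could I overcount? In dry DMSO, phenolic and acid protons mostly lie downfield of the ring signals, but a broad hydroxyl could underlie aromatic or oxygenated methine signals. Water near 3.3 ppm could also crowd a benzylic methylene. An HSQC would show which signals belong to hydrogens on carbon.

Could I undercount even with full relaxation? This concerns me more, because a missing hydrogen would look like a substituent and suggest a false coupling. Deuterium exchange at carbon is negligible in fresh DMSO-d6. However, a flexible polyphenolic acid in this viscous solvent might interconvert between conformers or associated forms slowly enough to flatten some signals into the baseline. The ether and neighbouring carboxyl could also bind trace paramagnetic metals from the roots. Neither possibility is excluded by chromatographic purity, and a longer delay cures neither.

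Would HSQC expose that loss? Not reliably, because broad signals decay during its transfer delays, so both spectra could omit the same hydrogen. I would need to change the conditions. Warming usually sharpens exchanging signals, but can broaden those initially in slow exchange. Methanol-d4 lowers viscosity, changes hydrogen bonding and removes hydroxyl signals, and it evaporates easily if used first.

What would I run, then? I would use a calibrated 90° pulse, a 20 ppm window, 3 seconds of acquisition, 32 scans and a 30 second delay, without solvent suppression. After baseline correction, I would normalise to a sharp trans vinyl doublet.

My two precautions would be to record the same spectrum promptly in methanol-d4 before drying the sample cold and committing it to DMSO, and to assign the signals by edited HSQC. I expect about sixteen carbon-bound hydrogens if the rings are trisubstituted: nine aromatic, two vinyl and five aliphatic. I am only moderately sure that DMSO at 298 K will show them all, but would trust a count that agrees between solvents.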